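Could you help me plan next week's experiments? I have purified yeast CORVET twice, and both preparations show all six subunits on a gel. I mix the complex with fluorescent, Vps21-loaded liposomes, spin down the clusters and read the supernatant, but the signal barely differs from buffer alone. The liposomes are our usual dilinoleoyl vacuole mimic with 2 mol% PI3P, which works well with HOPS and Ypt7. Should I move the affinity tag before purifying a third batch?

Remake the liposomes with 10 mol% PI3P before you change the protein. Yeast CORVET needs roughly five times what you are supplying, so both preparations may be active. HOPS tolerates many lipid compositions, and its success cannot tell you whether these membranes suit CORVET.

Take the extra PI3P out of the PC. In mol%, mix 37.6 PC, 18 PE, 4.4 PS and 2 PA, all dilinoleoyl, with 18 soy PI, 10 long-chain PI3P, 8 ergosterol, 1 diacylglycerol and 1 fluorescent PE. Keep every component, because high PI3P will not rescue plain PC/PE or a palmitoyl-oleoyl version.

1. Extrude to 100 nm.
2. Load one prenylated Vps21 per 1,000 lipids from its GDI complex, using 1 mM GTP and 20 mM EDTA for 30 minutes at 30 °C. Then add 25 mM magnesium chloride.
3. Incubate 0.17 mM lipid with 100 nM CORVET for 10 minutes at 27 °C.
4. Spin for 5 minutes at 2,500 × g.
5. Compare the fraction of fluorescence lost with buffer-only and Rab-free controls.

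The exact threshold is uncertain, so titrate PI3P to at least 10 mol% if supplies allow.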